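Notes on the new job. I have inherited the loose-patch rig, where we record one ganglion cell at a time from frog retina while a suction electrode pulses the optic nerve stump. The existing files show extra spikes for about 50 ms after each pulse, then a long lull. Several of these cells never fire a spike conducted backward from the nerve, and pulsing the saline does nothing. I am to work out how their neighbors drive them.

My first thought was gap junctions, but neither control gets me there. Stimulating the nerve could make a cell more excitable without evoking an antidromic spike, and the saline pulse only shows that the nerve matters. Above all, I need to see which phase survives uncoupling.

I will choose cells firing above 1 Hz, so that a lull is visible, and give 100–200 pulses in darkness, 1–1.5 seconds apart. My bin edges will be 0, 10, 20, 40, 80, 160, 320 and 640 ms. I will compare each bin's rate with the preceding 320 ms baseline, bootstrapping trials with Bonferroni correction, and confirm antidromic spikes near 5 ms in the raw traces.

Then comes the decisive part. I must hold each cell and repeat in 100 µM meclofenamic acid. I expect the lull to vanish, which tells me the drug acted. Any extra spikes that remain cannot be credited to coupling.

Separately, I will apply 100 µM picrotoxin with 1 µM strychnine. A lull sensitive to both treatments points to coupled inhibitory amacrine cells.

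Next I will raise potassium to 13 mM, replacing sodium. More excited cells with an unchanged antidromic fraction would hint at excitability, although potassium also alters the network and which cells qualify. If we add flicker, I will fit spike probability against the filtered stimulus at each delay, using a sigmoid with both bounds free. A higher floor means nonspecific firing, and a lower ceiling means reduced gain.

For now I can write only that the extra spikes depend on nerve stimulation. If they survive, intrinsic excitability becomes plausible, though incomplete block, excitatory synapses and efferent fibers remain possible. My expectations rest on limited salamander evidence, so I will check them in frog, particularly in the cells without antidromic spikes.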